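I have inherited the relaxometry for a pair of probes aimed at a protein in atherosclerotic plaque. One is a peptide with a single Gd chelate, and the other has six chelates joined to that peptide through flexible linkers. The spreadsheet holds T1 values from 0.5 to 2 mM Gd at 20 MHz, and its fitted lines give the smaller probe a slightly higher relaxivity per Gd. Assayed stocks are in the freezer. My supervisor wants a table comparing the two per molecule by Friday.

The monomer beating the hexamer per Gd catches my eye, especially with nothing measured below 0.5 mM. Flexible linkers could explain a modest hexamer value, but the monomer may also be associating and tumbling more slowly. Its slope would then exaggerate its performance at micromolar tissue levels. That is only a suspicion until I dilute it.

I will run both probes at eight concentrations from 0.02 to 2.5 mM Gd, repeating the buffer and the weakest tubes because their rates differ so little. Each tube gets its own r1, which is its 1/T1 minus the buffer's, in s⁻¹, divided by mM Gd.

If r1 is level against log concentration within error, the slope stands. If it rises, I will show the curve and tabulate the dilute plateau with its concentration range. Lacking a plateau, I will mark the lowest reliable value as a probable upper bound.

Only then will I multiply by one and six. The table will specify buffer conditions, since binding in plaque could change both values.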